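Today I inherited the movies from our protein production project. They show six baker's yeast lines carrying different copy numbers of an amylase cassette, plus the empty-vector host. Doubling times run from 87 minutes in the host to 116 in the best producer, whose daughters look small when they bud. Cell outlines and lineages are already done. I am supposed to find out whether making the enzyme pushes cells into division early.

A yeast daughter of a given birth size spends roughly the same time in G1 whether she grows quickly or slowly, at least for doubling times of 86–124 minutes. She does not wait to make up missing volume. Since ln(budding volume/birth volume) is growth rate times duration, my best producer should manage only 87/116 of the host's log gain with no timing change. If I compared gains, I would call that early entry.

So I need minutes. I'll take 100 or more daughters per line, all born with at least 100 minutes of movie remaining. Where the middle 80% of producer and host birth sizes overlap, I'll lay out ten bins of equal width, calculate producer minus host median G1 in each, and take the mean. I'll believe in earlier budding only if that number is negative beyond the scatter among host replicates and gain falls too.

I don't know that expression burden behaves like poor food. I can at least check that the host's duration-versus-size curve stays put on slower carbon sources.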